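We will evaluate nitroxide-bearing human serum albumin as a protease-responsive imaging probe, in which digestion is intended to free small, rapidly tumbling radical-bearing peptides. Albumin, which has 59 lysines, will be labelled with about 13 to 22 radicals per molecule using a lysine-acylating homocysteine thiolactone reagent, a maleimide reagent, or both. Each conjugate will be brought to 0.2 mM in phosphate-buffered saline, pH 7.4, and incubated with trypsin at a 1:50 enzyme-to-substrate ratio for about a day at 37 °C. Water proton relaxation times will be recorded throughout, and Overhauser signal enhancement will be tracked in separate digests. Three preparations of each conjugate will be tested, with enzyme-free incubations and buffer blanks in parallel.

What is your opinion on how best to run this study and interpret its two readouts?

Trypsin cuts after lysine and arginine, and acylating a lysine removes that site. However, even if all 22 labels sat on separate lysines, 37 would remain, along with about two dozen arginines. That leaves roughly three quarters of the potential sites, and any labels on thiols would cost fewer still. Labelling may lengthen some fragments, but it should not prevent digestion, so trypsin at 1:50 for a day is a reasonable choice.

The two readouts should move in opposite directions. Radicals on intact albumin tumble slowly and relax water efficiently. As peptides are released, relaxivity should fall, so T1 and T2 should lengthen. Faster motion also narrows the EPR lines, making them easier to saturate, so Overhauser enhancement should grow in magnitude. It will probably provide the clearer switch. At 0.2 mM protein you have about 2.6 to 4.4 mM nitroxide, which is ample for both measurements.

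Sample closely during the first few hours, and keep field, temperature and microwave power constant. Convert relaxation times to rates, subtract the buffer rate, and divide by radical concentration before comparing conjugates. Take aliquots for EPR and SDS-PAGE to relate the signals to radical mobility and fragmentation, since a plateau need not mean that every site has been cut.

Falling relaxivity and growing enhancement across the three preparations, with stable enzyme-free controls, would demonstrate a protease-responsive probe.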